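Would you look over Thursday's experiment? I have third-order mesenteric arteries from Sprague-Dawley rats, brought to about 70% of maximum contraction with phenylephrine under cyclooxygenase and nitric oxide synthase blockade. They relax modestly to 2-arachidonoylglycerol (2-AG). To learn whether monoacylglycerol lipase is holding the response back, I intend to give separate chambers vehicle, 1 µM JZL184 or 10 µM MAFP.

A larger relaxation can arise because more 2-AG survives to activate sensory nerve TRPV1, or because the inhibitor relaxes the artery itself. Your trace would look similar either way, and both planned concentrations are high enough to risk the second explanation.

Cut JZL184 to 300 nM and MAFP to 30 nM, and preincubate for 40 minutes. These drugs inactivate the enzyme covalently, so that exposure is enough to enhance the response.

Spend Thursday morning checking that contracted segments given just inhibitor hold tension as well as vehicle segments throughout a curve-length recording. How much direct relaxation occurs, and exactly where it starts, remain uncertain. If you see it, go lower instead of compensating with phenylephrine.

Then build 2-AG curves from 1 nM to 10 µM, comparing pEC50 values if they level off and areas if they do not. Both inhibitors should strengthen 2-AG responses without strengthening those to anandamide. Finally, check that 3 µM capsazepine nearly eliminates the relaxation, as expected for the TRPV1 pathway.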